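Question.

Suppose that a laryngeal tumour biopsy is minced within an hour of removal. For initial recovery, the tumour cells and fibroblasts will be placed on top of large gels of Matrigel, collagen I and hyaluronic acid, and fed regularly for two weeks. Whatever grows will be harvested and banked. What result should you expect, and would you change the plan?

Model answer. Loss of viability in transit is unlikely to matter, given such prompt processing.

The plan does put contractile cells in prolonged contact with a fibrous support. When enough pull is concentrated in a small, soft volume, the support can crumple. Thus dense spots of tumour cells and fibroblasts can destroy small collagen-containing assay gels in about five days, probably by tugging on the fibres. Such assays are better run in pure Matrigel, with the medium driving invasion.

Here, however, fresh biopsy cells are recovering on the surface of a large mixed gel, a format known to support two weeks of growth. I would expect outgrowth suitable for harvesting, with the yield depending on the specimen. Keep the collagen, seed on top as planned, feed normally and bank the cells at two weeks.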